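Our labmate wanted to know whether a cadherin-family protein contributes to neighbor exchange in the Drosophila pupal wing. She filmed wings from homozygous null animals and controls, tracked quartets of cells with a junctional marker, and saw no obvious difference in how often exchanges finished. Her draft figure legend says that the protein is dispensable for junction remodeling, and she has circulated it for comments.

Make small, marked FLP/FRT clones of the same null allele before using that legend. Competing junctions can remain balanced when all of them lose an adhesion protein, yet fail to remodel when only some do. Her movies test only the first condition.

She should genotype every cell in each tracked quartet and the cells bordering it, because adhesion at the perimeter may matter too. Above all, she should separate quartets by whether the mutant cells lose contact, gain contact, or border the group, and by whether one or both of a pair are mutant. Combining these categories can conceal a large effect.

Once wild-type exchanges have finished, she can label outcomes as unchanged, stuck at a four-way vertex, completed, or missorted. Each category's defective fraction should be compared with wild-type quartets in that wing and with the homozygotes.

Support for this concern comes from the retina, so the wing may differ. Meanwhile, the legend should say that exchange proceeds after uniform loss and that unequal loss has not been examined.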